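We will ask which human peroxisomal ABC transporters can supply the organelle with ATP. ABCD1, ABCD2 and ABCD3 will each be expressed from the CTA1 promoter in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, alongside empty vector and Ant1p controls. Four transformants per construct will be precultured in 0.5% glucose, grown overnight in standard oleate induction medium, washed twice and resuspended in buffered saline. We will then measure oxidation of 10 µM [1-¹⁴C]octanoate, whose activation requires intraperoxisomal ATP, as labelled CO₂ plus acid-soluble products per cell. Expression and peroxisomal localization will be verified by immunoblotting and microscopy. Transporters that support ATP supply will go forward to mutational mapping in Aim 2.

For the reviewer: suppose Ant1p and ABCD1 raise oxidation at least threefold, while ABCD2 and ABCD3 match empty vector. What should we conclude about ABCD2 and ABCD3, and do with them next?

Octanoate oxidation reports ATP supply only if the transporters leave the rest of the pathway comparable. Rescue by Ant1p would show that the strain can oxidize the label when ATP is available, and the blots and microscopy would exclude absent or misplaced protein. Octanoate enters largely as the free acid, so differences in its transport are also an unlikely explanation.

The overnight oleate is more troubling. These cells oxidize it poorly and can be expected to retain it in lipid droplets, membranes and the acyl-CoA pool. Two washes remove external oleate, but internal stores can keep releasing it during the incubation in saline. The resulting oleoyl-CoA is a likely substrate for the very proteins being compared, and probably a better one for ABCD2 and ABCD3 than for ABCD1, which favours saturated very long chains.

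That could conceal ATP transport in two ways. Oleoyl-CoA could occupy the transporter and compete with ATP passage. Alternatively, it could be imported, cleaved in transit and reactivated inside the peroxisome, consuming ATP and CoA and competing for Faa2p, the enzyme that must activate the 10 µM octanoate. Oxidation of that oleate would yield unlabelled products. A transporter could therefore supply ATP, spend it on the fatty acid it also delivers, and look like empty vector.

The controls do not exclude this. The Ant1p strain lacks Pxa1p and Pxa2p, so it is largely spared that import, and ABCD1 might succeed partly because it carries less oleate. Four transformants would simply reproduce the bias. I cannot say that the effect would be large enough to erase a threefold signal, but it is credible and would fall hardest on the two apparent negatives.

I would conclude only that ABCD2 and ABCD3 did not restore octanoate oxidation after oleate induction. Before excluding them from Aim 2, the applicants should repeat the full panel in medium free of oleate and Tween, using glycerol or ethanol to derepress CTA1. Because expression and peroxisome abundance will probably fall, they should reconfirm protein levels and Ant1p rescue there. A transporter that now rescues should advance, while one that remains negative can reasonably be set aside.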